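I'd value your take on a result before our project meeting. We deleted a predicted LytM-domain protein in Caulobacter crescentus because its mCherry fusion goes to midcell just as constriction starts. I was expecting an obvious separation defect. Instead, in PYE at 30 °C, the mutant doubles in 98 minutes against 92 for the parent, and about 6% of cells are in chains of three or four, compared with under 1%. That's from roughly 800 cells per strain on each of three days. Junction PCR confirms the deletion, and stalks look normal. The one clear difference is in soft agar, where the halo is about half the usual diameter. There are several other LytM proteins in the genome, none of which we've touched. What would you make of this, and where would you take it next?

I'd read this as a real but mild separation defect, possibly buffered by other LytM proteins. Chaining of 6% against under 1% is convincing if it holds on each day, and it fits the localisation. I wouldn't make much of 98 versus 92 minutes.

The halo is your best lead, because neither that growth difference nor so few chains readily explains a halving. Soft agar reports on flagellar assembly, chemotaxis and swarmer release. Since the division site becomes the new pole, faulty remodelling there could affect later polar development. Alternatively, daughters may simply separate late, with shaking breaking up chains that would persist in agar.

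First, I'd complement with the native promoter or a xylose-inducible copy and score both halos and chains. Junction PCR doesn't exclude polarity or a second mutation. Check that the mutant and comparator share the same background too, since holdfast-producing CB15 and NA1000 behave differently in soft agar.

Before the meeting, look at live cells from exponential culture and from the halo edge. If few swim, stain the flagella to distinguish failed assembly from paralysis. If they swim normally, look at reversal frequency and swarmer abundance. Many more chains in agar would favour delayed separation, which you can measure by timing constriction to separation in time-lapse movies.

Also check that the defect was always mild. Separation mutants can improve within a few passages, even with no suppressor detectable by sequencing. That may not apply to yours, so compare growth and the longest chains in your earliest stock and working culture. If you have only passaged stocks, rebuild the deletion, freeze several isolates immediately, including tiny colonies, and compare those.

Next, I'd make double mutants with the other dispensable LytM genes, starting with any whose products reach midcell. Use depletion for DipM and for any combination you can't recover. Also check whether your protein retains its zinc-binding and catalytic residues. If so, test a catalytic mutant for rescue. If not, it may regulate another hydrolase, making a genetic interaction with AmiC worth testing. Muropeptide analysis can wait, since a small septal change may be invisible in whole sacculi.

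For the meeting, I'd describe it as a midcell protein whose deletion strain shows mild chaining and reduced spreading, with complementation and an early-passage check pending and redundancy as the working hypothesis.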